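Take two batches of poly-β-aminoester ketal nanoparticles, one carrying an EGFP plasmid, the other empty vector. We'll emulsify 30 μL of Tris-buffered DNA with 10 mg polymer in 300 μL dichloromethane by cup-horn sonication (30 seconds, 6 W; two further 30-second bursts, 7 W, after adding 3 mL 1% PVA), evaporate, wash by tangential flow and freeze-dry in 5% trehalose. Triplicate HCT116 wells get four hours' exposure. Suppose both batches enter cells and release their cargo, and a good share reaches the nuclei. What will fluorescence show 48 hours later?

Uptake, release and nuclear arrival are granted, so the remaining question is whether the DNA arriving can still be transcribed. Expression requires a continuous promoter, EGFP coding sequence and polyadenylation signal, and the step most likely to break them is sonication.

Cavitation can fragment naked plasmid within seconds, and fragments could be encapsulated and delivered without ever producing protein. Here, however, the exposure totals 90 seconds at only 6–7 W, applied indirectly through a water bath and the tube wall. The polymer's protonatable amines can also associate with DNA at the droplet interface and give some protection. Some conversion of supercoiled plasmid to nicked or linear forms is plausible, but nicked circles express well, as can linear molecules cut outside the cassette. Abolishing the signal would require damage to nearly every delivered cassette, whereas reduced brightness is the likelier cost under these conditions. Running extracted DNA beside the starting plasmid on a gel would show the extent.

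A second concern is that the particles or stressed cells might fluoresce and mimic expression. The polymer has no strong green fluorophore, and the empty-vector batch exposes cells to the same polymer, PVA and trehalose. Any such background should therefore be weak and shared. The four-hour exposure is no obstacle either, since internalised plasmid remains after the medium is changed, and 48 hours allows ample time for EGFP to accumulate and mature.

The EGFP wells should therefore show green fluorescence clearly above the control, spread through the cytoplasm and nucleus of expressing cells. A mixture of bright, dim and negative cells is expected because nuclear copy number varies, and the positive percentage cannot be predicted from these details. The empty-vector wells should show only background autofluorescence.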